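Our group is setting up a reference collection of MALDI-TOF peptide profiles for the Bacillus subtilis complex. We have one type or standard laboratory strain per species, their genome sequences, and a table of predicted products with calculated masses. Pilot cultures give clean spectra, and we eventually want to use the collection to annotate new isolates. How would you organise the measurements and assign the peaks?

Treat your table as a list of candidates, and build each entry from what that exact strain demonstrably makes. Reference strains can carry a cluster without showing its product. The B. pumilus and B. licheniformis type strains can lack pumilacidin and lichenysin, for reasons not established, while the standard B. subtilis laboratory strain has a defective activating enzyme, Sfp. Your present panel could therefore misrepresent whole species.

1. Add a chemically confirmed producer of each target lipopeptide, plus further isolates of each species. Process them with your references.

2. Use LB, tryptic soy and glucose–glutamate media, harvesting several times from about 8 to 72 hours. For lichenicidin, include tryptic soy agar at 12–30 hours.

3. Prepare cell-surface extracts in 50% acetonitrile with 0.1% trifluoroacetic acid, and keep supernatants as separate samples.

4. Acquire positive reflector spectra spanning at least m/z 800–3500 with cyano-hydroxycinnamic acid matrix.

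5. Judge each product where it accumulates. Surface extracts are the place for pumilacidins (a 14 Da ladder around 1050–1150), plantazolicin (1336.5) and lichenicidins (about 3021 and 3250). A supernatant without pumilacidin tells you little. Supernatants often favour fengycins (1450–1550) and commonly contain bacillibactin (883.4), which cannot identify a species.

6. Support assignments with medium blanks, fragmentation, and adducts 22 and 38 Da above the protonated ion. Give unmatched peaks no name.

7. If a signature product is missing, inspect the producer control and verify the strain by protein fingerprinting. When both pass and every medium, time and fraction is negative, report the product as undetected under the conditions tested. Absence alone does not show that extraction failed or that the strain was mislabelled.

The evidence rests on few strains per species and does not exclude trace amounts. The B. velezensis and B. atrophaeus type strains make all three major lipopeptide families, so test each reference on its own merits.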